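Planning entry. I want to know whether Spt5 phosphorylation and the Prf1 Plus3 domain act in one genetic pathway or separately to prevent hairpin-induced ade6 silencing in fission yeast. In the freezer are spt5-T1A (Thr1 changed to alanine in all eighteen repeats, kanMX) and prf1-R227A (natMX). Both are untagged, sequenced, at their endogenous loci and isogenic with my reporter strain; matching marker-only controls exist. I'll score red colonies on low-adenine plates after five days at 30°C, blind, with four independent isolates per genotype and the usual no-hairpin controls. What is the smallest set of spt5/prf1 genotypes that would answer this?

The natural design is wild type, each single mutant and the double, so I need to decide whether any outcome would be ambiguous enough to demand a fifth strain.

My main worry is that two partial defects in one pathway can enhance each other and pass for separate pathways. R227A is a point mutation and may well retain some Plus3 function. But T1A removes the acceptor from all eighteen repeats, leaving no Thr1 phosphorylation for a weakened domain to read. If Plus3 acts solely through that mark, R227A should add nothing to T1A, however leaky it is. Enhancement would therefore indicate a role beyond reading phospho-Thr1. Deleting prf1 would remove its other functions too, and a phosphomimetic would introduce its own uncertainties, so neither sharpens the test.

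Could colonies turn red for another reason? Impaired elongation might lower ade6 expression directly, but that would appear in the no-hairpin controls. A cassette might disturb its neighbouring gene, but I have marker-only controls, and neither protein carries a tag. A stray mutation or an inherited silent state in one founder should stand out among four independent isolates.

The opposite mistake would be a double that resembles a single merely because the assay has saturated. I have no reason to assume these alleles will turn nearly every colony red, and the single-mutant plates will show me how much room remains. They will also show whether each allele has a phenotype at all, without which a lack of enhancement would say little. That is a matter of reading the same plates properly.

I'll use four genotypes: spt5+ prf1+, spt5-T1A alone, prf1-R227A alone and the double, with the controls already planned. If both singles increase silencing and the double matches the stronger one below saturation, I'll read that as one pathway. A double clearly exceeding both will mean at least partly separate contributions. I'm confident this is the smallest useful set, and I'll set up the cross.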